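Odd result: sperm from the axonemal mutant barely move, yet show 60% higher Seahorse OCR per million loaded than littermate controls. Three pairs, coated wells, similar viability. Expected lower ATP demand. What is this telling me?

I would first suspect that more mutant sperm stay under the sensor. Motile controls can pull free of the coating and leave the small measurement chamber during mixing, while immotile mutants stay put. Retaining about 60% of controls and nearly all mutants would explain your result.

Image the wells before and after a run, remove the medium, then recover and count the attached cells. If the difference disappears per retained sperm, that is your answer. Check the loading counts on immobilized aliquots too, since swimming cells are harder to count accurately. If attachment stays unequal, compare the genotypes in suspension in an Oxygraph. An XFp can also read unattached mouse sperm (about 8 × 10⁶ per 200 µl well, normalized to those in the 2 µl chamber using a post-run count), but check for settling first, since it could inflate the mutant rate again.

If the difference survives, look at the inhibitor responses. Higher OCR after oligomycin, once the rotenone/antimycin residual is subtracted, suggests proton leak and would justify checking membrane potential and midpiece structure. Higher oligomycin-sensitive OCR suggests continued ATP use, perhaps by dynein working unproductively, or greater reliance on mitochondria over glycolysis.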